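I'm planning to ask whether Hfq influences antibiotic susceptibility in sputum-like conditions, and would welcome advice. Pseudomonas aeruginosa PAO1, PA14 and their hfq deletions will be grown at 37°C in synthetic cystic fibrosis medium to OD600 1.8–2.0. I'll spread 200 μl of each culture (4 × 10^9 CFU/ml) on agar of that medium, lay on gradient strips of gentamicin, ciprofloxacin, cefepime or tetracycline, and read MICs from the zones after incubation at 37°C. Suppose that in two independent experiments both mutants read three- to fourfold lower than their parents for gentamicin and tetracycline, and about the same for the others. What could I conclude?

My first thought is the inoculum. Spreading 200 μl at 4 × 10^9 CFU/ml puts 8 × 10^8 cells on each plate, far more than a standard susceptibility test uses, so the absolute MICs may read high. To create the difference, though, the mutants would have to be plated at a much lower viable density than their parents. Gentamicin and tetracycline usually need something like a tenfold or larger change in inoculum to shift severalfold, whereas cultures matched in this way should differ by perhaps twofold. I would also expect cefepime, as a β-lactam, to be especially sensitive to a density mismatch, and it doesn't move. A heavy lawn could hide a small cefepime difference, but it is an unlikely source of the two positive results.

I also wonder about growth, since hfq mutants tend to grow more slowly and a lagging lawn can give wider zones. A general growth artefact should push all four drugs in the same direction, however, and ciprofloxacin and cefepime are unchanged. Slower growth could contribute to sensitivity to ribosome inhibitors, but that bears on how the deletion acts, and the sensitivity would still be real. Provided the lawns are confluent when read, I wouldn't discount a three- to fourfold shift, which exceeds the usual twofold reading variation and recurs in two backgrounds.

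I would conclude that losing Hfq makes both PAO1 and PA14 moderately more susceptible to gentamicin and tetracycline on this sputum-like medium, with no detectable change for ciprofloxacin or cefepime under these conditions. I would report the values as comparative MICs, without applying clinical breakpoints. Complementing hfq would secure the genetic attribution, and a parallel test on standard medium would show whether the effect is particular to sputum-like conditions.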